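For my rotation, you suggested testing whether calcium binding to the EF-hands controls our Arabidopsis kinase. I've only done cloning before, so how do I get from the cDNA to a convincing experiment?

Purify the kinase from E. coli, test whether calcium changes its activity, then see whether disabling the EF-hands removes both binding and the response. Allow six to eight weeks.

- Clone the cDNA with a cleavable His or GST tag. Locate the EF-hands with InterPro and change the conserved glutamate at position 12 of each loop to glutamine. Start with wild type, the combined mutant and a kinase-dead catalytic aspartate mutant.
- Express in BL21(DE3), inducing at OD600 0.6 with 0.2 mM IPTG overnight at 18 °C. Purify by affinity and gel filtration, with someone guiding your first run. Try an MBP fusion if it's insoluble.
- Assay about 20 nM kinase with 10 mM magnesium chloride, 100 µM ATP and 100 µM peptide (syntide-2 suits most calcium-dependent protein kinases), taking a time course with ADP-Glo.
- Compare 1 mM EGTA with 100 µM free calcium, then titrate. Calculate the mixtures with MaxChelator and recheck their pH, which strongly affects free calcium.
- Confirm lost binding by ITC and preserved folding by circular dichroism, since a misfolded mutant would also be unresponsive.

Get wild type working while you make the mutants. If it responds, single-hand mutants can show which sites matter. If it doesn't, try another substrate first, because calcium dependence can vary with substrate.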